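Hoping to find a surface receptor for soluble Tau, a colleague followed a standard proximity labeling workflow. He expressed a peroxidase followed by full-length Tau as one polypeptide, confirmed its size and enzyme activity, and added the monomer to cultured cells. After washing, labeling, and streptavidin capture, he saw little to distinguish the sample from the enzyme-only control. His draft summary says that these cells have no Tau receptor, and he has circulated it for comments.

The conclusion is premature, because nothing shows that this probe can bind cells. Its enzyme occupies Tau's N-terminus, where a large tag can wipe out surface binding even though the repeats that recognize heparan sulfate remain. Correct size and good activity would not reveal that defect. Masking of an N-terminal binding region is the likely explanation, though it is unproven and the evidence covers few conditions.

I recommend rebuilding the probe with the enzyme at the C-terminus. Apply the old fusion, the new fusion, and the free enzyme to an easily grown line in matched molar series around 200 nM. Allow 30 minutes at 4 °C in serum-free medium, rinse cold, and blot what remains next to the inputs. Subtract the enzyme-only signal dose by dose.

If only the new fusion shows increasing binding, attribute the earlier failure to probable tag interference and repeat the search with it. If both stay flat, assay untagged Tau. Simply adding more of the original probe is not a dependable remedy.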